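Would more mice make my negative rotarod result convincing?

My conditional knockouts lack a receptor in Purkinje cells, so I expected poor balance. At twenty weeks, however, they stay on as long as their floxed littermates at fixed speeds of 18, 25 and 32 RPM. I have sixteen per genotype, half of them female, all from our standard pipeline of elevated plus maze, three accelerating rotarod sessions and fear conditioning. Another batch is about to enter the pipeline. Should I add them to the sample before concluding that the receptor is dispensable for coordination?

Keep that new batch out of the pipeline. Your mice had three sessions of rod practice before the measurement you care about, and poorly coordinated animals that can learn may improve enough to look normal even at 32 RPM. The controls had the same sessions, but may have gained less from them. Adding similarly trained mice would only give you a more precise estimate with the same possible bias.

Start by writing down which motor tests each mouse has done, how many trials it had and at what age. Include all accelerating sessions, however long ago they were.

Then let the new batch reach twenty weeks and make the fixed-speed protocol its first motor test. This is the most informative thing you can do.

If you cannot spare those animals, challenge your current mice with something difficult that they have never met, such as a couple of trials on a rod that keeps switching direction. Repeat your usual speeds within a few days. Otherwise, a deficit that has simply developed with age could look like one that the new task uncovered.

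Before pooling anything, split the data by trial and by sex, including the old accelerating data. A short-lived gap can disappear in a mean.

If knockouts struggle only when naive or only during reversals, compensation through practice is a reasonable reading. If they do well there too, you have good support for preserved coordination.

Bear in mind that this effect rests on narrow evidence, and nobody can promise that it applies to your line. Batches differ, and reversals add difficulty along with novelty. To find out directly, randomise littermates to accelerating sessions or none, test everyone at twenty weeks, and fit genotype, training and their interaction. Masking predicts a smaller genotype gap among trained mice.

For now, you can write: "We detected no fixed-speed difference in mice with three previous accelerating sessions, which does not exclude a deficit overcome by practice."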